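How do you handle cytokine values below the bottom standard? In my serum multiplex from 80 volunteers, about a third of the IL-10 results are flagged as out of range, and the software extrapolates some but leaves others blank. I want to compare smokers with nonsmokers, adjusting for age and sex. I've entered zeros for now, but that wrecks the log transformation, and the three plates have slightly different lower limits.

Treat them as left-censored and use Tobit regression on log IL-10, with smoking, age, sex and plate as predictors. This uses what you actually know, that each value lies below a limit, and allows that limit to differ between plates.

- Remove the zeros and set each plate's limit at its lowest reliably recovered standard, corrected for sample dilution.
- Check that the blanks are really low readings rather than bead count failures, which should stay missing.
- Give every result below the limit, including extrapolated ones, its plate's limit, and mark it as censored.
- In R's survival package, use survreg(Surv(log(value), detected, type = "left") ~ smoking + age + sex + factor(plate), dist = "gaussian"), where detected is 1 for quantified results and 0 otherwise.

Exponentiating the smoking coefficient gives the adjusted ratio of geometric means. A third censored is workable with 80 people, provided the log values are roughly normal and smokers are spread across the plates.

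As a sensitivity check, run logistic regression on whether IL-10 exceeds the highest of the three limits. If normality looks doubtful, use ordinal regression with everything below that common limit tied at the bottom. Substituting half the limit is common, but can bias estimates with this much censoring. When you write up, report the limits and the percentage censored in each group.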